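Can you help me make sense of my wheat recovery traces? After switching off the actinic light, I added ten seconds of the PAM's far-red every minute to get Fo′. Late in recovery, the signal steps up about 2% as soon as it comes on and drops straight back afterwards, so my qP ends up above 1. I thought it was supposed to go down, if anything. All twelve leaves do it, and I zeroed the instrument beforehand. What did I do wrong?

Probably nothing. On some PAMs, the built-in far-red slightly raises the measuring-light intensity, so the signal rises without any change in the leaf. That fits an immediate, reversible 2% step in all twelve leaves, and zeroing can't remove it because it multiplies the signal. Late in recovery, virtually all centres are already open, so there is no dip to hide the step. Your Fo′ then exceeds F, which puts qP slightly above 1.

The other candidates are far-red strong enough to close a few PSII centres, or far-red reaching the detector and shifting the baseline. To tell them apart, put a fluorescence standard in the holder, match the leaf's signal at the same settings, and switch the far-red on and off. Try non-fluorescent reflective material too, such as aluminium foil. A step with the standard but not the foil points to the measuring light, a step with foil to a baseline offset, and a step only with leaves to PSII excitation. A fast recording also helps, since an instrument effect is essentially instantaneous, whereas centres take a little time to close and reopen.

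If it's the measuring light, divide every reading taken under far-red by the standard's on/off ratio. Subtract a baseline offset instead if that's what you find. Even 2% matters if you estimate open-centre NPQ from the small difference between Fo and Fo′.

If it's the leaf, reduce the far-red to the lowest setting that still gives the full dip just after actinic light, and shorten it to three to five seconds. Take Fo′ as a short average around the minimum just after it switches off, checking that the software isn't using the value during illumination. This avoids both instrument effects too. For the next run, I'd drop the far-red after the first few minutes and space late saturating pulses about five minutes apart, since both can influence recovery.

Your twelve traces should be usable. Apply the correction throughout, or re-extract Fo′ from just after each far-red period, and late qP should sit at about 1. Don't simply clip the values. You can also estimate Fo′ as Fo/(Fv/Fm + Fo/Fm′), although that assumes equal NPQ in open and closed centres and becomes less reliable after photoinhibition. Ordinary NPQ and ΦPSII don't use Fo′, so they need no far-red correction provided F and Fm′ were read with it off.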